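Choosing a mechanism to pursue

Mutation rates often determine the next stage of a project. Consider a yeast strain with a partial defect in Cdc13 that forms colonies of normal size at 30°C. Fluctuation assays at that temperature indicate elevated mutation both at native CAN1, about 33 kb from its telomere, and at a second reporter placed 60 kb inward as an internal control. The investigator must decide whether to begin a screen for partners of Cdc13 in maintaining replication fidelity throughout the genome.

The screen is premature, because both reporters may lie within reach of the same local process. Colony size reflects the majority of cells. In a minority, resection from an uncapped end can travel beyond 70 kb, leaving single-stranded DNA mutable enough to dominate the assay. An increase of around fourfold at 50 kb is therefore compatible with healthy growth and normal replication fidelity.

The deciding control is a reporter well beyond 90 kb. Because that boundary derives from one allele on one arm, delete native CAN1 and build a series, for example at 35, 60, 100 and 200 kb, with matched wild-type strains. Propagate at 23°C, grow at least twelve cultures of each at 30°C, and select at 23°C. Small effects need more cultures. Calculate the rate μ from μ = f/ln(Nμ), where f is mutant frequency and N is final population size, and compare medians with 95% confidence intervals.

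An excess that declines with distance and requires REV3 directs the project toward telomeric resection. An excess persisting deep in the chromosome gives grounds for the broader screen.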